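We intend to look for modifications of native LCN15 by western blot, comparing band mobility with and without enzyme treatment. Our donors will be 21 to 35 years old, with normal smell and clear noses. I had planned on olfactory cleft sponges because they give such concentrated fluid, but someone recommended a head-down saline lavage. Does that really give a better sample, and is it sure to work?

Yes, it gives a better sample for this job. In donors like yours, lavage contains roughly ten times more LCN15 per microgram of protein than cleft sponge fluid. Most lavages give a clear band, although an occasional one does not.

Sponge fluid has about sixteen times the total protein concentration, but you load a gel by protein mass, so what counts is LCN15's share of that mass. At a loading that works for most lavages, the sponge lane usually shows no detectable LCN15.

The procedure is as follows.

1. Warm the saline to 37 °C.
2. Ask the donor to get face down, with knees bent and forehead resting on the floor.
3. Put 1 mL into one nostril and have them hold the position for 1 minute.
4. Collect the fluid as they stand up.
5. Freeze it in liquid nitrogen and store it at −80 °C.
6. Measure total protein in each sample. The wash dilutes the mucus by an unknown amount, so equal volumes will not give equal loading.
7. Run 1.82 µg of protein per lane and probe for LCN15.
8. Split samples with a clear band into enzyme-treated and mock-treated portions, and run them side by side at matched loading.

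Expect band strength to differ a good deal between healthy donors. A faint or empty lane is not by itself evidence that someone held the posture badly or that the collection failed. Also keep in mind that the gain is per unit protein. Millilitre for millilitre, lavage has no more LCN15 than sponge fluid, and a sponge remains the right tool when you need undiluted mucus.

Your mobility comparison needs only a visible band at a sensible loading. Collect lavages from several donors, screen them on one blot, and take the clearly positive ones forward to enzyme treatment.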